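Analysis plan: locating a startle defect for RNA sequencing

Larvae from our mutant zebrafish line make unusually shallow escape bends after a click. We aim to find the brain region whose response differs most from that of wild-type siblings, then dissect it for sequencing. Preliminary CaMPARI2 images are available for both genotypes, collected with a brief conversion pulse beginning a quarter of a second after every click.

A region picked straight from these images could reflect noise, because such early light tends to label weakly and inconsistently, obscuring genotype differences. Conversion is generally stronger 500-750 ms after the stimulus, well after the bend. Since that advantage is not universal across laboratories, we will first pilot 250, 500, 750 and 1,000 ms, assessing preselected auditory regions. Both genotypes will then be remapped using 250-ms pulses at the chosen onset, provisionally 750 ms. We will select tissue by comparing log2(R / median control R), where R is red/green and same-genotype controls receive pulses ending at the click.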